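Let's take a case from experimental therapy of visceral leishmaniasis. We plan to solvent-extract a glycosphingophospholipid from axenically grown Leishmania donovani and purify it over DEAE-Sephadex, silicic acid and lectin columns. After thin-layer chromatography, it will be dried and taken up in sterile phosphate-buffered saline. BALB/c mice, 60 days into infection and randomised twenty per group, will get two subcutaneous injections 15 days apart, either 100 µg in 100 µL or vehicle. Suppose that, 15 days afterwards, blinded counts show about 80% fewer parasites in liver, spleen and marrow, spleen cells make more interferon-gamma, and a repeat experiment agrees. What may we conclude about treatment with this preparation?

If this result were misleading despite randomisation, blinding and repetition, the fault would most plausibly lie in the injected material, because a saline control cannot reveal what accompanies the lipid. Bacterial endotoxin is the obvious candidate, since it stimulates Toll-like receptor 4 and can promote interferon-gamma production and macrophage activation.

For endotoxin to explain the result, however, two subcutaneous doses would have to cut an established infection by about 80% in three organs, measured 15 days later. As a rough estimate, that would need microgram quantities, around a percent of the preparation, if it could be achieved at all. Axenic parasites provide no bacterial source, Leishmania makes no lipopolysaccharide, and solvent extraction and silica chromatography disfavour its carry-over. Buffers or a lectin column could add traces, but more plausibly nanograms. An endotoxin assay with a spike-recovery control would document the level, although contamination is an unlikely explanation. It would in any case concern which component acts, leaving the effect of the preparation intact.

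A second possibility is that parasites merely moved between tissues. Parallel reductions in liver, spleen and marrow, the main reservoirs, make that implausible.

Treatment with this preparation therefore reproducibly reduces established L. donovani burden in BALB/c mice by about 80% relative to vehicle at the time examined, with increased splenic interferon-gamma production. The lipid is the likeliest active component, and the pattern fits a protective Th1 response, although neither dependence on interferon-gamma nor lasting cure has been tested.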